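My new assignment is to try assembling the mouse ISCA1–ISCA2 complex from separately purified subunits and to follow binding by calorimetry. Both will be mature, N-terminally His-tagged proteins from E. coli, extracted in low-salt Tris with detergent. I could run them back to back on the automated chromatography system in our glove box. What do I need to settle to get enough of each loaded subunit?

My habit would be to run both in the box, but that could leave me with only ISCA2. This ISCA1 can precipitate during anaerobic purification. Its cluster may react differently to redox conditions, or it may be a barely soluble protein tipped over by temperature, timing or concentration, and I have no grounds to prefer either account.

In air, it purifies with almost one transferable [2Fe–2S] cluster per dimer. I'll grow extra cells, since the yield can be around an eighth of ISCA2's. Published loading and transfer results are inconsistent across groups, so I'll assay iron, sulfide and delivery to apo-ferredoxin myself. I can still mix the subunits without oxygen afterward.

A brown eluate won't be enough, because air can rearrange a cluster that remains bound. I'll process half of each pilot pellet in each atmosphere, with handling matched, and examine spectra first. Different spectra will send me to the box, and matching ones to the better recovery of soluble holoprotein. Success in air alone will call for independent cluster identification. For now, I'm scheduling ISCA1 on the bench and ISCA2 inside.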